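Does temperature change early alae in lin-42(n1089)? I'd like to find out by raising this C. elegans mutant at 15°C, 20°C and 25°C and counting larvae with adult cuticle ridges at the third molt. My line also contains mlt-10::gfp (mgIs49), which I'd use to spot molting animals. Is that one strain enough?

Add unmarked n1089. In the lin-42(ox461) null, mgIs49 lowers early alae from virtually all animals to roughly a quarter. That isn't established for your allele, but the same effect could obscure a temperature difference.

Grow marked and unmarked siblings together at each temperature, uncrowded and fed. Stage by vulval invagination and score at least 20 of each by differential interference contrast, comparing the fractions with any and with complete alae. Keep the reporter if they match. Otherwise, build your temperature curve from the unmarked worms.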